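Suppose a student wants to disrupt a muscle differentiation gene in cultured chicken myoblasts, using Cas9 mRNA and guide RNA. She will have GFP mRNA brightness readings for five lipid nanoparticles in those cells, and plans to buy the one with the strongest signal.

**1. What could her plan miss?**

It could miss her best editor. In cultured human stem-cell-derived neurons, a much brighter particle can edit under half as well.

**2. Does that apply to chicken myoblasts?**

That is unknown, so she should check. She should test faint and bright particles with Cas9 mRNA and one chemically modified guide, matching total RNA and sequencing day, and recording survival.

**3. Which should she buy?**

She should buy the one that edits best while leaving enough cells alive, whether or not it glows most.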